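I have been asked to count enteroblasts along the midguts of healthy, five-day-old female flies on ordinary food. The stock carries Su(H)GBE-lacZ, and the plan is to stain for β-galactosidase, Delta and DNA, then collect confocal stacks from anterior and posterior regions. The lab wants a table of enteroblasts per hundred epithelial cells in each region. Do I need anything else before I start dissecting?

I should check what a blank cell will mean in my table. This reporter misses the weak, Notch-dependent target expression that intestinal stem cells can show. If I were being asked which cells express Notch targets, calling the blank ones inactive would be a mistake, and I would need E(spl)mβ-lacZ with a Notch knockdown control.

But the table only counts enteroblasts, in young, normal guts. That is a job Su(H)GBE-lacZ does well. A stem cell that stays blank is correctly left out of the enteroblast count, whatever it expresses weakly. Switching to mβ-lacZ would actually complicate the scoring, since both cell types would be labelled and positivity would no longer tell me which was which.

So I need only the usual care. I will define the regions by the same landmarks in every gut, hold imaging settings constant, and step through the stacks so that overlapping cells are counted separately. For each region, I will divide reporter-positive cells by total epithelial cells and multiply by 100. I am going ahead with the stock we have.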